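The drug CX-5461 is meant to curb ribosome production in cancer cells, setting off a protective alarm. In cells deprived of glutamine, the customary dose can leave that alarm silent, as if its wiring were cut. Yet ten times more can sound it. The resistance remains unexplained.

The general difficulty is that a test calibrated where responses come easily cannot distinguish an unable system from one with a higher threshold.

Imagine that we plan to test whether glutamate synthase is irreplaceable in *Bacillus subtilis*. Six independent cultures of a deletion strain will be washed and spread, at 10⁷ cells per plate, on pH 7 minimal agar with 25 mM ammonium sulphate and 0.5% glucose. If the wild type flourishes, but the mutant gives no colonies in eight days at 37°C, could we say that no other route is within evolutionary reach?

The flourishing wild type corresponds to the well-fed cancer cells. It shows only that the ammonium dose is enough for the easy case. A mutant improvising with aspartase, which normally breaks down an amino acid, uses ammonium less efficiently, and that is probably why such plates stay empty. Calling the native enzyme irreplaceable would overlook a route that ordinary mutations can open. The resemblance is one of logic only, and the drug's tenfold increase is no guide to what bacteria need.

For this bacterium, about fivefold more ammonium turns a fruitless selection into a productive one, and urea helps further. The substrate must therefore go up before rarity gets the blame. Spread the same six cultures on glucose agar with 134 mM ammonium sulphate and 74 mM urea, alongside each addition separately and the original medium. Allow at least eight days, and confine any negative claim to the concentrations actually tried.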